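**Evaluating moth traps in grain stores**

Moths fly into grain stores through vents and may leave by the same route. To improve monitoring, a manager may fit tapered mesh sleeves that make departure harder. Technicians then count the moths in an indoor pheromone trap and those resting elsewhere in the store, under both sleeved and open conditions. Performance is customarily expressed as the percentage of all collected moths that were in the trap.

Begin by comparing the number trapped per store-night with and without sleeves. This comparison shows whether the trap collects more. The percentage cannot show it, because sleeves may also obstruct incoming moths, and fewer resting moths make an unchanged catch look more impressive.

Call the trapped count T and the resting count R. For each species, estimate sleeved-to-open ratios for T, R and T+R, with confidence intervals that allow for store and date. For pooled counts, the following identity holds:

Odds ratio of the trapped share = ratio for T ÷ ratio for R.

Thus, if T and R start equal and R alone halves, the share moves from one half to two thirds.

Offer a mechanism only after this calculation. A larger T with a steady or larger total is consistent with departing moths being redirected. A steady or smaller T with a reduced R demonstrates no improvement, and restricted entry is one possible cause. Imprecise estimates can still hide a benefit. Findings on modified openings are inconsistent between laboratories, so verify the pattern in the stores concerned.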